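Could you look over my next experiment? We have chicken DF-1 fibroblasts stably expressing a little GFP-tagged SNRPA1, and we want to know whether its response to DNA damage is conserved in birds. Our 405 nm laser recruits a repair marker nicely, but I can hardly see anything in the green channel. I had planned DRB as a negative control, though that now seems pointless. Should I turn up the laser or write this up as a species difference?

Only molecules that are free to move can build a stripe within minutes, and a scarce splicing factor may be almost entirely engaged in splicing. More laser power would leave that shortage in place. Keep the DRB, because stopping transcription may release the protein and give you a stripe.

At your present laser setting, compare vehicle, 50 μM DRB and, separately, 100 nM spliceostatin A, each given for about an hour. Avoid day-long exposure, which can deplete repair proteins. Add transiently transfected cells about two to four times as bright, and check what expression level your human comparison used.

Record starting brightness and film immediately after irradiation. After subtracting background, divide the track's fold change by the whole nucleus's fold change. Look for values above one, beyond the variation in undamaged regions and GFP-only cells.

Stripes under all three interventions would favor limited availability. That idea comes from one human cell type, so check that the drugs speed photobleaching recovery in your undamaged fibroblasts. Even then, accumulation of the native chicken protein in untreated cells remains unproven.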